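Dear colleague,

A volunteer's heart still races during a second laboratory stress interview, weeks after the first. Yet the brooding that the interview originally provoked may be absent, possibly because the novelty has gone. A treatment can be faithfully delivered and, with exposure, stop producing the effect we need.

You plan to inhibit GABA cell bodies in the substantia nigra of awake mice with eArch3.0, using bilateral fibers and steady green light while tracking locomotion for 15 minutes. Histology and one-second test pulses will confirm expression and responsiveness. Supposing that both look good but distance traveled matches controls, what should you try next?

Your checks sample a first encounter, whereas your experiment depends on an enduring response, and responses often dwindle. The test pulse is the first interview, and minute ten is the return visit, though no common mechanism is implied. Neurons that had resumed firing would look unimportant for movement.

In the neighboring VTA, eArch3.0 can lose its grip on GABA neurons within a minute, while eNpHR3.0 can hold for 30. The reason is unknown, findings vary among laboratories, and your cells may differ. So record through all 15 minutes, examining the first in bins of seconds, against light-off periods of similar activity. If firing recovers, try eNpHR3.0 at about 10 mW, and require lasting suppression in the same test before repeating the behavior.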